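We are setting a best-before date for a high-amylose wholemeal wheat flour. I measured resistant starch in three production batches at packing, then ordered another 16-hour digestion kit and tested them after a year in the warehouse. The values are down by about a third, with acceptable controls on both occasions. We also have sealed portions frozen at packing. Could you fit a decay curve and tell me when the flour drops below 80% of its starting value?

The natural first move is to interpolate between the two dates, but your flour may have lost nothing. Different pancreatic α-amylase lots can give wholemeal readings about twofold apart while kit controls stay steady. How commonly this happens is unknown, so check it directly.

Find both enzyme lot numbers. If they differ or are missing, set the apparent decline aside. Assay frozen and warehouse portions of all three batches together with one lot, on a dry-weight basis, including kit controls and stored normal and high-amylose reference wholemeals. Calculate retention as warehouse result divided by frozen result, noting that this assumes freezing preserved the starting value.

Repeat with a second lot, keeping other reagents unchanged. Lot effects vary between flours, so they may not cancel between fresh and aged material, and rescaling by the kit control will not remove them.

If both lots put retention convincingly above 80%, this criterion supports a year. If they disagree, report both and claim only what they share. To locate an earlier cutoff, collect intermediate storage times and reserve enough of both lots for the whole series.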